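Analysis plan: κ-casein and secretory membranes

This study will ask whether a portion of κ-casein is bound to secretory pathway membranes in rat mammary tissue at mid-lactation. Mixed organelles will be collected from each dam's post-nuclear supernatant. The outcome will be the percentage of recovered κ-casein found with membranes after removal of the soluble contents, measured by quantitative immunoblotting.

Carbonate resistance will not define binding, because in these organelles some luminal β-casein resists pH 11.2 and can float with membranes.

Each 100 µg protein sample will instead receive 250 µl of 25 mM HEPES-KOH pH 7.4, 0.1% (w/v) saponin, 0.3% (v/v) Tween 20, 20 mM EDTA, 150 mM NaCl and 5 mM DTT, with protease inhibitors, for 30 minutes at 4°C. Membranes will be sedimented (110,000 g, 1 hour), washed and floated from 60% sucrose under 40% and 10% layers (35,000 g, 15 hours).

Supernatant, gradient fractions and pellet will be compared with an unpermeabilised control. A preparation will qualify only if calnexin floats and both protein disulfide isomerase and β-casein are released, with little or no β-casein detectable on the membranes. Failed preparations will be repeated before κ-casein is scored.

Floating κ-casein will be divided by total recovered κ-casein, correcting for the volumes loaded. We will report membrane association if qualifying preparations consistently show enrichment in the floating fractions over those below.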